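To measure a membrane's stiffness, simulators analyse how its two layers ripple together. A simulation box validated with a simplified model can be too small for an all-atom one, whose layers move together only over longer distances. A validation quietly depends on the properties of whatever was used to perform it.

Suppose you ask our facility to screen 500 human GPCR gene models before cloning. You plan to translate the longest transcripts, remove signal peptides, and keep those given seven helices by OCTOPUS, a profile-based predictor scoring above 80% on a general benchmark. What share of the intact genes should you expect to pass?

Your forecast also takes a validation outside its original class. The benchmark corresponds to the simplified model, and your receptors to the all-atom one. Benchmarks exclude close relatives, whereas a family probably presents the same difficulty repeatedly. OCTOPUS can find seven helices in only about half of human GPCRs, so you could discard many sound genes. Unlike a box size, the shortfall cannot be calculated beforehand.

Neither a high score, the use of profiles nor a familiar fold assures family accuracy. Results differ between labs, so first run several predictors through your pipeline on well-characterized members of each large subfamily. We recommend screening with curated annotations, or a consensus constrained by experimental topology, and inspecting every exception before rejecting it.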